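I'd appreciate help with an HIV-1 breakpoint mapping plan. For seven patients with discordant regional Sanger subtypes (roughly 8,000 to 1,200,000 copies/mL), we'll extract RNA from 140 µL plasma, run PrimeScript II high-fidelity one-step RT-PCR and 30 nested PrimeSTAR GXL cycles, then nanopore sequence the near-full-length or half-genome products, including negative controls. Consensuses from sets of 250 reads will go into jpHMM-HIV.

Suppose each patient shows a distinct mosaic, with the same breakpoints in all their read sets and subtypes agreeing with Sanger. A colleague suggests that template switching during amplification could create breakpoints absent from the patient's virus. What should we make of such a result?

Your colleague's mechanism is real, but it needs two different subtypes in the same tube. Switching between near-identical genomes creates no intersubtype breakpoint.

Following the sample through, the anticoagulant, column and residual ethanol can reduce yield, while thawing and pipetting can break RNA. PrimeScript can change templates, and incomplete GXL products can prime other molecules in later cycles. Library ligation can join occasional molecules, which length filtering largely removes. None of these supplies a second subtype, which would require dual infection or carryover. Clean negatives and seven distinct mosaics argue against carryover.

Even with dual infection, switching usually gives scattered junctions alongside parental molecules, whereas your result needs one chimera to dominate. The exception is an early switch among very few templates. At 8,000 copies/mL you extract only about 1,100 copies, and far fewer will yield long cDNA. Read sets from one PCR would all inherit that event, so their agreement cannot exclude it. Still, it needs both mixed infection and a lucky chimera, which must also match the separately amplified Sanger regions. That is unlikely in one patient and implausible across seven.

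I would report these as genuine recombinants representing each patient's dominant virus, giving jpHMM's breakpoint intervals and comparing them with known CRFs before calling them unique. Check that half-genomes agree in their overlap before joining them. An independent RT-PCR is worthwhile for any sample with conflicting overlaps or mixed-subtype reads, or if a new CRF claim rests on the lowest-load sample.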